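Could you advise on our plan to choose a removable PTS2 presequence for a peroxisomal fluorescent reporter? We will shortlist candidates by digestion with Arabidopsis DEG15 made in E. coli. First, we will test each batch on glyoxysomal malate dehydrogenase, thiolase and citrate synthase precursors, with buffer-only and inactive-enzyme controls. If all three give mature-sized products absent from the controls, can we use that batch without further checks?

Yes, that result qualifies the batch. Your extra substrates matter because malate dehydrogenase alone proves too little: by published accounts, even an unrelated protease matures it.

Be prepared for only that precursor to shift, as has been described for bacterial DEG15. In that event, run non-denatured wild-type and deg15 cotyledon extracts alongside. If only wild type processes the other two, change enzyme source or shortlist in plants. If wild type fails or both cut equally, leave the batch unjudged and use plants.

When all three mature, go straight to your reporter candidates.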